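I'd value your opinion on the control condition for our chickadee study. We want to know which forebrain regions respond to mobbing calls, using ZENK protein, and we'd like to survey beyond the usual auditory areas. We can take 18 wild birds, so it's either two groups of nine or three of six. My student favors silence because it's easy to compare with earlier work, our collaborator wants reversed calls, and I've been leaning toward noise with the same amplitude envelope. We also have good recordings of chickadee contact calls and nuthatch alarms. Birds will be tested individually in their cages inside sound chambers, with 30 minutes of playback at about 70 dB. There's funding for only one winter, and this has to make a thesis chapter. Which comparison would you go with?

I'd go with two groups of nine, mobbing calls against your envelope-matched noise, filtered to match the calls' average spectrum too. Wild birds vary a lot, and six per group is thin for a survey of many regions.

Silence would leave you unable to distinguish a response to calls from a response to any sound. Reversed calls preserve so much, especially in the fairly symmetrical D notes, that you risk an uninterpretable null. Noise gives you the best chance of a meaningful difference in one winter.

The limitation is that you'll show a preference for calls over noise without establishing that it's about mobbing. If threat is the chapter's central claim, use contact calls as the control instead and accept a probably smaller effect. Save the nuthatch alarms for a follow-up.

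Use several call exemplars, each with its own noise version at equal RMS level. Settle birds in the chambers overnight, balance sex and time of day, and perfuse 90 minutes after playback starts, keeping the last hour quiet and dark. Put both groups in every staining run, and name a few primary regions beforehand, treating the rest as exploratory.

Do record every bird on audio and infrared video, since playback can provoke hopping even in darkness. Calling back and hopping both induce ZENK, the latter around the song nuclei, so movement areas could pass for auditory ones. Score both blind and call a region hearing-responsive only if the difference holds among quiet, still birds, using a cutoff set beforehand from resting behavior. Pilot the playback to see how many chickadees qualify, and shift birds toward the mobbing group if needed. If few do, keep everyone and use movement as a covariate, provided the groups overlap. Otherwise, report those differences as the combined response to hearing and mobbing.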